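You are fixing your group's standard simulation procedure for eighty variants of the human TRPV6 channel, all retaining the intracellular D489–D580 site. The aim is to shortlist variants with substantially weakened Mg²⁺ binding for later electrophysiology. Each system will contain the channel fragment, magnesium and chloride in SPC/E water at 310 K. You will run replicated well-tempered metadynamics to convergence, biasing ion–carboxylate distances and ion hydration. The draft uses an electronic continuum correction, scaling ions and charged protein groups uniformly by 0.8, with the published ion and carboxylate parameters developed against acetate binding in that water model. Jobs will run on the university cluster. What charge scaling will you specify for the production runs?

If our shortlist eventually disagreed with the electrophysiology despite converged runs, we would suspect the transfer from acetate in water to a pair of aspartates in a protein. Magnesium polarizes its neighbours strongly, and a uniform factor captures that only on average. In a buried, dehydrated pocket, scaled charges could misjudge the balance between direct and water-mediated contact. Here, though, we have an intracellular carboxylate site exchanging ions with solution, which is close to the chemistry used for calibration. Every variant also keeps both aspartates, so much of the local error should cancel against wild type.

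We could argue for 0.75, since that follows from the electronic dielectric constant of water. But the effective charges of SPC/E do not make that value exact, and our ion and carboxylate parameters were developed as a set at 0.8. Changing the factor would weaken their direct Coulomb attraction by about twelve percent and discard the binding calibration. Full charges would be worse, favouring overly tight contact pairs, while scaling only the ions would unbalance the very interaction we want to measure.

Variants that add or remove a charge deserve a thought, because their effects will not cancel. Still, uniform scaling treats the new groups consistently, and electronic screening is similar in protein and water. Net charges remain multiples of 0.8, so scaled chloride and magnesium can neutralize each box. Slow water exchange around magnesium could trap the simulations in one coordination state, but we already bias hydration and require replicated convergence. None of this gives us grounds to alter the draft, particularly when we are looking for large relative losses.

We will specify 0.8 for the ions and all charged protein groups, using the published acetate-calibrated parameters in SPC/E as drafted. We can be fairly confident that this is appropriate for shortlisting substantially weakened binders.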